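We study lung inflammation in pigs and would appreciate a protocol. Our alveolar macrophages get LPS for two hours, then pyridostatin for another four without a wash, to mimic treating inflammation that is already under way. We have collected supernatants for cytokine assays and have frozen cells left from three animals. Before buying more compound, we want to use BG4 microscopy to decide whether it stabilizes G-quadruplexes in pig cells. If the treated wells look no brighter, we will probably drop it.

Your cells meet LPS before they meet pyridostatin. In macrophages, that order can prevent the drug from raising BG4 signal, as can adding both at once. Simultaneous treatment can still suppress cytokines, so an unchanged stain is poor grounds for dropping the compound. Base the purchase on drug versus vehicle in cells that have not been stimulated.

1. Set the concentration with a viability series on your actual LPS schedule. The tolerated dose can be several times lower with LPS present, so testing the drug alone could mislead you.
2. From each animal, plate two wells without LPS. Give one the chosen concentration of pyridostatin and the other matching vehicle for four hours. If cells are scarce, protect these wells above all others.
3. Add two wells that follow your existing schedule, with LPS followed by vehicle or drug. Evidence for the interference comes from just one mouse macrophage line, and these wells will show whether pig cells share it.
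4. Fix and stain the wells together, keeping the microscope settings constant. Outline nuclei with a DNA counterstain and record BG4 intensity within each.
5. Treat each animal as an independent experiment. Divide its mean for drug alone by its mean for vehicle alone.
6. Read those ratios first. Values consistently above one support stabilization, even if the LPS pair is flat. If the unstimulated pair is also flat, check the staining and dose, since you have no evidence of stabilization yet.
7. Should you need increased signal in LPS-exposed cells, try four hours of drug or vehicle before stimulation, and collect new cytokine data to match. That schedule models prevention, so report it separately.
8. If any schedule extends drug exposure beyond four hours, check DNA damage with γH2A.X staining.

A positive result would show that pyridostatin can stabilize quadruplexes in pig macrophages. Whether they stay elevated during inflammation, or drive any cytokine change, remains a separate question.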